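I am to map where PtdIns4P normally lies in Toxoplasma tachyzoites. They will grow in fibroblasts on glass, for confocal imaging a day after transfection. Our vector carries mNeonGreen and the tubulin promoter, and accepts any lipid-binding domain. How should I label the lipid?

Whatever I choose will sit for hours on something the cell is using. A label that occupies working machinery can change the work. In yeast, a tagged fragment used to follow prion aggregates can erase a mutation's effect on their size.

Here that promoter would supply plenty of probe, and a tight binder such as P4M is known to create a bright apical cluster of undersized vesicles holding dense granule cargo, probably by tying up the lipid. I could easily call that the Golgi, and normal growth wouldn't warn me.

So I'll start with a single copy of the weak binder GOLPH3 and bin cells by total fluorescence. I'll stain the cargo protein GRA3 alongside probe-free parasites, scoring at least 50 vacuoles in each of three replicates. Only brightness bins whose granules match those controls will go into my map.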